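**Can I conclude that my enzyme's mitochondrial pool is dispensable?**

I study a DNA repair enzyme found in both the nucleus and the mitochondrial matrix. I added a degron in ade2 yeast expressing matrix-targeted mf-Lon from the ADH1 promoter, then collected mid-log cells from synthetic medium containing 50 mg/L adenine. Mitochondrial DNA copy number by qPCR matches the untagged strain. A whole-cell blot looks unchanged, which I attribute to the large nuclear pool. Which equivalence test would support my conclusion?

**Best answer:** No test can support it yet, because the enzyme was probably never removed. In ade2 yeast, mf-Lon depletes targets detectably only when adenine runs short and growth slows. Mid-log cells in 50 mg/L adenine are effectively uninduced, despite the ADH1 promoter.

Grow a new culture in your current medium to OD600 1.2–1.5 and save a baseline. Wash, then resuspend to about OD600 3 with 1% glucose and 0–2 mg/L adenine. Collect hourly, aiming for a main harvest around 4 hours, once a parallel degron-GFP reporter has faded.

Next, demonstrate loss of your enzyme by blotting isolated mitochondria treated with proteinase K. The nuclear pool can conceal that loss in total extracts.

Repeat the qPCR with identically shifted protease-free and protease-only strains, since the protease itself can change mitochondrial DNA levels. Preferably, express it in place of the PIM1 coding sequence, which is gentler, though less efficient.

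Only then test equivalence against a margin chosen beforehand. Your conclusion will cover brief depletion in slowly growing cells.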